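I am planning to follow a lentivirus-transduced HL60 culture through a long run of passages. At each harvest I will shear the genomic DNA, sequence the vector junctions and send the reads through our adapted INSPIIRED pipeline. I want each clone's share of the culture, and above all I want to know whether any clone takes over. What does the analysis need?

I need more than one default run. The 95% BLAT identity cutoff suits most HL60 clones, but occasionally it almost erases a real site, even a dominant one. My culture would then look polyclonal.

So I will refilter the same alignments at 95%, 80% and no cutoff, and inspect any site that jumps. Stable numbers clear only the cutoff, since the pipeline can largely miss a site at every setting. I will therefore compare with the BWA-based IS-Seq pipeline too.

Counting needs its own check. Corrected shear lengths can put a clone that fills three quarters of the sample at about half. Linker unique molecular identifiers (UMIs) or raw reads come much closer, although they can be ten percentage points low. I will compare the counts on a single-copy clone mixed into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%.

If my leading sites hold steady throughout, I keep the defaults. Otherwise I adopt all of IS-Seq, libraries included, set its mapping-quality threshold to 0, and count large clones by UMIs.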